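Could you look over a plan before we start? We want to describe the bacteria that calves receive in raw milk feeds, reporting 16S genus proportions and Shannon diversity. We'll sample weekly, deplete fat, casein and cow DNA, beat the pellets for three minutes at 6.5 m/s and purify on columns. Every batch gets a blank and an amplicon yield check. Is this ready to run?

Your quality check shows that something responded, whereas your question needs everything to respond about equally. Material behind a dense covering tends to be underreported while its exposed neighbours supply a healthy signal. Spectroscopists see this with fungi: a signal-enhancing additive can boost the surrounding liquid yet do little for the cell wall, probably because it cannot penetrate.

Your readily broken bacteria could similarly pass the yield check on everyone's behalf. Even at your speed, beads alone can recover proportionally less Staphylococcus and Streptococcus, and lower Shannon diversity, than digestion followed by beads, probably because some walls hold. You would understate those genera in the calves' diet.

Run a pilot first, since experience elsewhere is mixed. Before beating, give replicate pellets lysozyme plus 100 U mutanolysin (30 minutes, 37 °C), then proteinase K (30 minutes, 55 °C). Compare their profiles with undigested portions, and omit the enzymes only if differences stay within replicate variation. Also test your hard setting against a gentle one, such as 10 seconds at 4 m/s. Use a whole-cell mock containing both genera, Gram-negatives and Corynebacterium, and let its known composition decide.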